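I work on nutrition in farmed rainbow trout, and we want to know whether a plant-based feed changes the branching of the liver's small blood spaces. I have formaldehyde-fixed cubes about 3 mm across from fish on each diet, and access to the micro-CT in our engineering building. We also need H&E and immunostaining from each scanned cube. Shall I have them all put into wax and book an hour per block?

Hold most of them back for now. An hour on a whole block is unlikely to separate fine liver structure from wax. Unstained paraffin can yield cellular detail, but outcomes are uneven across labs, so test your scanner. Trim one sample to a narrow core, run it overnight or longer, and reconstruct with drift correction and phase retrieval. Keep that preparation if you can trace sinusoids and confirm them on slides from the core.

If you can't, freeze-drying replaces the surrounding material with air and makes the density difference about three times larger. Treat unstained fixed cubes with acetic acid, wash with phosphate-buffered saline, and remove salts with ultrapure water. Follow with ethanol dehydration, snap-freezing and lyophilisation until the weight stops falling, having checked that the dryer accepts ethanol. Scan them firmly mounted and sealed against moisture. Afterwards, rehydrate and wax-embed them for your stains.

A 3 mm cube may end up at 2 mm, roughly 30% of its volume, with its organisation largely retained. That expectation rests on sparse evidence from human liver, so check shrinkage, ice damage and every antibody in both diet groups, alongside routinely processed cubes.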